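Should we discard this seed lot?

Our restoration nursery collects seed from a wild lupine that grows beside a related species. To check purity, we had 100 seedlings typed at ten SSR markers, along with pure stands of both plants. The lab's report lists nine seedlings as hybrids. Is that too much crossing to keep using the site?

There may be no crossing at all. Separate species can carry SSR alleles of identical size, and with ten markers NewHybrids may flag around one pure plant in ten. Your panel could do better or worse, so ask the lab to simulate offspring within each pure stand and score them the same way. If nine per hundred is within the range falsely flagged, the report hasn't demonstrated hybrids. Ask also whether the same seedlings are picked out by Structure and in smaller batches. Store the lot meanwhile, and preferably check those nine with genome-wide SNPs before abandoning the site.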